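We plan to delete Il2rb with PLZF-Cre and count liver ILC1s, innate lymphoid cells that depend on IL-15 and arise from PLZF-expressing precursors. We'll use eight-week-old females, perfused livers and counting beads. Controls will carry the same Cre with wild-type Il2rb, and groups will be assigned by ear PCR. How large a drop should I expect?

Many people would first raise Cre toxicity, but both your groups carry the driver, so that is controlled. I'm more interested in your reliance on one genetic switch to cover a lineage throughout differentiation. Cells that slip through such a switch stay competent and may replace the rest.

Neural grafts offer a loose comparison. A reporter that lights up human progenitors can be missing from some of the neurons they become, probably through silencing, so coverage at one stage can't vouch for another. In your mice, precursor PLZF expression can't vouch for receptor loss in ILC1s. Escapers would make the drop smaller and the dependence look weaker.

I wouldn't name a size yet. In thymic iNKT cells, PLZF-Cre deletion of Il2rb leaves normal populations despite severe germline depletion, probably because it is delayed, partial and leaves CD122 protein behind. Whether ILC1s do likewise needs checking. Genotype sorted precursors, immature cells and mature cells, and compare their background-subtracted CD122 with matching controls. A deleted fraction that falls with maturation would suggest selection for escapers. Predict a large drop only if most cells lose the protein before they need it.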